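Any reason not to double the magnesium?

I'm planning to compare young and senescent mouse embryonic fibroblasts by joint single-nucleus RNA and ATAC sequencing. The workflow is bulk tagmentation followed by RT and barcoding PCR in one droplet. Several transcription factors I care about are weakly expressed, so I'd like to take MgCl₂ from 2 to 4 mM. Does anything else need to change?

**Accepted answer**

Yes. Doubling magnesium by itself gets you more RNA, but your ATAC fraction of reads in peaks (FRiP) will fall. You can have the extra RNA and keep the chromatin quality by making up the master mix so that each droplet contains:

- 4 mM MgCl₂
- 1 µM decoy DNA that cannot be amplified
- 0.5 µM blocking oligo, complementary to the Tn5 adapter and blocked at the 3′ end

The last two are what count. With mouse fibroblast nuclei, either one lifts FRiP back to roughly where it sits at 2 mM, and RNA yield stays up. Using both is at least as good, though not shown to be necessary. This is established on one platform, so verify it if your instrument, primers or Tn5 load differ.

Set RT to 42°C for 90 minutes. Resist stretching it for your rare transcripts, since that also erodes FRiP.

Read FRiP and UMIs per nucleus together whenever you adjust anything, and run both your young and senescent samples with the supplemented mix.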